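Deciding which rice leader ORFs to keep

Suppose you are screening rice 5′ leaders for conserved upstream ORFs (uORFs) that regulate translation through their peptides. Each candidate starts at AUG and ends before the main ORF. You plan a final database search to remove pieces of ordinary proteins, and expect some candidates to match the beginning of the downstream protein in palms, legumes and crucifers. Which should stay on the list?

Do not delete a candidate merely because distant species have fused records. One real regulatory family, the S-adenosylmethionine decarboxylase uORF, appears fused in about a quarter of homologous transcript records. Alternative splicing is the likely cause, though it is unproven. Judge candidates by the proportion fused, using this procedure, which retains known plant regulators but has not been shown to outperform other filters.

1. Run tBLASTx with each uORF against green-plant RefSeq transcripts, accepting E-values up to 2000.
2. Retain transcripts whose largest ORF matches the rice main ORF in frame at an E-value below 0.1.
3. Score uORF matches inside that largest ORF as fused, whatever their frame. Score the others as separate.
4. With at least ten transcripts, calculate fused / (fused + separate). Set aside candidates at 0.3 or above. This ratio describes records and does not measure transcript abundance.
5. Require peptide conservation in three or more taxonomic orders. Taking one sequence per flowering-plant order, require a median pairwise Ka/Ks below 0.5 and significantly below a simulated null (q < 0.05).
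6. Examine protein databases and splice variants. Accept fusions in a few species, but flag widespread ones, because suspected protein fragments can also score about a quarter.

Flagged candidates and those just under the cutoff are worth testing. First try a reporter comparing the native leader with one in which the conserved region is frameshifted and the frame is restored before the stop codon. Normalize activity to a co-transfected control, then divide by normalized reporter mRNA. Higher translation from the mutant indicates sequence-dependent repression, while no difference leaves regulation under other conditions possible.

Confirm that known regulators survive the cutoff in your database release. Then keep the conserved rice candidates below 0.3, recording the widely fused and borderline ones as unresolved.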